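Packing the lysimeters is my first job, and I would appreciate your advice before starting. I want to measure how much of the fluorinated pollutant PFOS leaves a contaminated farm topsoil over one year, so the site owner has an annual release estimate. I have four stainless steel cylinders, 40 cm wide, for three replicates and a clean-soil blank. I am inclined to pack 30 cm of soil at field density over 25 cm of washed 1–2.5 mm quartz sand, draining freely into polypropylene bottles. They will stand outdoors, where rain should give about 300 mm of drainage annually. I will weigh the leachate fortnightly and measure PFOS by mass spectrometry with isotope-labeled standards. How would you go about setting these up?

The bottles will record what leaves the sand, whereas the owner needs what leaves the soil. Contamination could add PFOS, but the clean-soil blank covers rain and equipment. Losses to steel and polypropylene should be minor, since 300 mm over a 40 cm cylinder gives about 38 liters against little wall area, and labeled standards correct analytical losses.

The sand presents far more surface. A 25 cm layer occupies 31 liters and weighs about 50 kg. Even an assumed weak partition coefficient of 0.1 to 0.5 L/kg would hold as much PFOS as 5 to 25 liters of leachate. Coarse sand also drains to thin films, and PFOS, being a surfactant, collects at their air-water interfaces. Taking 10 cm² of interface per cm³ and an interfacial coefficient of 0.005 to 0.05 cm adds roughly 2 to 16 liters. These values are uncertain, but the total runs from a fifth of the year's drainage to all of it. Water would arrive promptly while PFOS lagged, and the low concentrations would look just like strong retention by the soil. The blank could not reveal this, and all three replicates would share it.

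Fine soil over coarse sand also forms a capillary barrier, so the soil base must become nearly saturated before draining. Bare mesh would do likewise. This mainly alters the timing of flow, and with substantial drainage that is being weighed, it is a smaller concern for an annual total.

The thick sand bed therefore carries a real risk of understating first-year release, quite likely by enough to matter. Pack the 30 cm of soil at field density over stainless mesh carrying only 2 to 3 cm of the washed sand, and keep the replication and fortnightly sampling as proposed. At dismantling, extract that thin layer and rinse the outlet with methanol, adding the recovered PFOS to the leachate total before calculating release per square meter.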